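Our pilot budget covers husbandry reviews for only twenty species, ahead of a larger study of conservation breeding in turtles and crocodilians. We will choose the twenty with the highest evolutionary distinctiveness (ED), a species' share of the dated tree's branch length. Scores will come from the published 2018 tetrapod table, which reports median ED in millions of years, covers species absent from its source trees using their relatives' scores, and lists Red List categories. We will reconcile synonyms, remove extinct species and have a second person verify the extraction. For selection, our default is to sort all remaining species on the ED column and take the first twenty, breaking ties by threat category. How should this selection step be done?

Sorting gives you the right twenty if the names and numbers are correct and each score reflects that species' own position in the tree. Your synonym reconciliation, removal of extinct species and second check cover the first condition. Turtles and crocodilians are scored in the same units, and using threat only for ties keeps distinctiveness as the criterion.

The weaker assumption is that everything in the ED column is the same kind of number. Some scores were calculated from a tree, while others were borrowed from relatives. Distinctiveness transfers poorly in this way, because having a close relative is exactly what lowers it, though studies disagree on how far off borrowed scores end up. Suppose a species sits alone on an 80-million-year branch, and a missing sister split from it five million years ago. Borrowing would give both about 80, whereas placing the sister on the tree gives each 5 plus half of 75, or about 43. Both could enter your list on inflated scores. Conversely, an isolated lineage could inherit too low a score from relatives in a crowded group.

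Taking medians does not remove that bias, and your second reader would confirm the values as correctly copied. Ties could also reflect shared borrowing, which threat category would then conceal. I cannot tell how many places are affected, but with only twenty reviews, each wrong inclusion displaces a deserving species.

So use the sort as a provisional ranking, and mark which species were absent from the source trees. Before fixing the list, check the placement and divergence dates of those in or near the top twenty, along with any lacking a sampled congener. Recalculate approximate ED for them and the relatives whose branches they share, holding in reserve any that cannot be placed. Then sort again and take the first twenty, breaking remaining ties by threat category.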